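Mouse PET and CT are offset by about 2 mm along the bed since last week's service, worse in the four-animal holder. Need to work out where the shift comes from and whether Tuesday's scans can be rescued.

My best bet is that the PET to CT alignment calibration was reset or not repeated after the service, with a holder problem adding to it. Tuesday's scans are very likely recoverable, so back up the raw data and current calibration files before changing anything.

These are the causes I'd check, in order:

- A stale alignment or changed bed home position gives the same shift at every load. Have the engineer rehome the bed and repeat the registration calibration.
- A slipping holder or bed drive gives a shift that grows with weight or varies between runs. Reseat the holder, free any dragging anesthesia lines, and have the drive checked. Simple sag would be mainly vertical.
- A small rotational error gives larger shifts away from the center, where the four mice lie. This needs a full calibration including rotation.
- A wrong holder profile gives a fixed extra shift with that holder alone. Compare its settings with a pre-service protocol.

To separate them, tape down three or four sealed capillaries, each holding a drop of about 0.2 MBq of fluorine-18 mixed with CT contrast, at different heights and positions. Scan them on the single bed, in the empty holder, and twice with about 100 g added, then compare PET and CT centroids.

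If the offset is reproducible, apply the loaded holder's rigid transform to Tuesday's CT, regenerate the attenuation map and reconstruct the PET again. Sliding the finished images together leaves the attenuation correction wrong. If the offset varies, register each mouse separately using the body outline and organs other than your target. Aim for agreement within about 0.5 mm.

Without raw data, realigned images should still serve for large organs, since attenuation errors in mice are modest, but treat small or superficial regions cautiously. Until the scanner is fixed, leave the markers on the holder so every scan carries its own alignment check.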